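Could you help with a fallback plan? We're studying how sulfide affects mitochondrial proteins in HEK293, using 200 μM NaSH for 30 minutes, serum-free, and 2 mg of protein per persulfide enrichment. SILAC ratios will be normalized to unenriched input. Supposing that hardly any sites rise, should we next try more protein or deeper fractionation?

I'd look first at the short exposure to something that acts indirectly. When product depends on an intervening reaction, little may accumulate, however well you measure it. Sulfide needs oxidation to modify reduced thiols, so deeper runs might just buy you more unchanged peptides.

Your pulse can leave HEK293 sites essentially flat, probably for that reason, even when polysulfide raises most of them. It isn't universal: other labs see total signal rise in other cells after 1 to 24 hours, and the difference remains unexplained.

Check yours against vehicle, alongside 200 μM Na₂S₄ for 30 minutes. If both donors fail, examine reagents, enrichment and normalization. If only sulfide fails, try several doses at, say, 1, 4 and 24 hours. Include the slow donor GYY4137 at 1 mM for four hours, which can raise most measured sites in this line.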